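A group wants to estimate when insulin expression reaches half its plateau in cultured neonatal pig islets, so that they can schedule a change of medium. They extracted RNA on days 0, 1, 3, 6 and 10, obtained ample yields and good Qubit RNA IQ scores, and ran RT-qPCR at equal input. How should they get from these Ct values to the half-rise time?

Amplifiable template equals transcript abundance times the fraction surviving unbroken. Acinar RNase probably shrinks that fraction early, so presume days 0 and 1 degraded, with RNA integrity numbers (RIN) around 2 to 3. Each cycle multiplies template by 1 + E, where E is fractional efficiency, so a (1 + E)^d-fold loss adds d cycles. Improving survival therefore mimics induction. Limited evidence suggests IQ misses this damage, so check it against electrophoresis. Fit only samples with similar RIN, preferably 7 or more. Without a sound baseline, the half-rise time may be undeterminable.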